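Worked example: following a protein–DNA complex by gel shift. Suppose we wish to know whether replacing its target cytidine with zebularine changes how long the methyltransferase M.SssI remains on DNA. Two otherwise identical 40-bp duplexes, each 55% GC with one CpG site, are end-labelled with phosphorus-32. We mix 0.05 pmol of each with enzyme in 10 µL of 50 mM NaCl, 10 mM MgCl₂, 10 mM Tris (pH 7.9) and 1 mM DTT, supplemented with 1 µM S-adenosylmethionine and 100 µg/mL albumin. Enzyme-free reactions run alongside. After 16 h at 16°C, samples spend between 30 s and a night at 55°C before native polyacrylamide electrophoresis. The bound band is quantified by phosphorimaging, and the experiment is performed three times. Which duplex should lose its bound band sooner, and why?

M.SssI flips its target base out of the helix and attaches a cysteine to carbon 6. With cytosine, methyl transfer to carbon 5 is followed by elimination of the enzyme, which then leaves the product. Zebularine lacks the 4-amino group, so it forms the covalent adduct readily but is methylated very poorly, leaving the enzyme trapped.

Could heating remove the band simply by melting the DNA? A 40-bp duplex of 55% GC, at 5 nM in 50 mM NaCl and 10 mM MgCl₂, should melt at roughly 75°C. One zebularine costs only a few degrees, so both duplexes stay paired at 55°C, even overnight. Loss of the band therefore reflects loss of enzyme from intact DNA.

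The cytidine duplex should lose its bound band sooner. With S-adenosylmethionine in 200-fold excess, it will largely be methylated during the 16 h incubation, and any remaining noncovalent complex should disappear quickly as heat inactivates the enzyme. The zebularine band should persist much longer, fading as its covalent bond slowly reverses.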